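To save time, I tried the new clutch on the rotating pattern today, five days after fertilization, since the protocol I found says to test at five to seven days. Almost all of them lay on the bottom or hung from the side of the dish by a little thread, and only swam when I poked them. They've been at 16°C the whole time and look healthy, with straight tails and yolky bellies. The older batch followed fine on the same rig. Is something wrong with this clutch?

Nothing sounds wrong. They're just too young, because development is much slower at 16°C and your protocol probably assumes about 22°C. Assuming these are Xenopus laevis, five days at that temperature puts them somewhere around the mid to late 30s in stage. The thread is mucus from the cement gland, and hanging from it, lying still and swimming only when poked are all normal for hatchlings.

Go by Nieuwkoop and Faber stage and test from about stage 45, with following usually more dependable by 47 or 48. They're ready when they cruise in midwater unprompted, the body has cleared and the yolky belly has become a coiled gut.

At 16°C, allow roughly another five to seven days. If you want them sooner, let the dish warm gradually to 20 to 22°C and check again in about three days. Start feeding at around stage 45, and test at the same water temperature you used for the older batch, since cold tadpoles swim less.

Before the next full session, try five or six alongside a few of the older animals. If they follow, go ahead with the rest, and leave today's scores out of your data.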